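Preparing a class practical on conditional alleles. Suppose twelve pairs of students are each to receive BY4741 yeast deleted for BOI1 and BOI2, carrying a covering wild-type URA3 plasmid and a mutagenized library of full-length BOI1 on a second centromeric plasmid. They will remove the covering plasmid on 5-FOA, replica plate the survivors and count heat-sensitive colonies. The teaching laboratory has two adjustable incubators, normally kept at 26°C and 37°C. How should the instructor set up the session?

Reset the warmer incubator to 35°C and verify it with a thermometer. In this strain, some plasmid-borne mutants of full-length BOI1 grow at 26°C, fail at 35°C and grow quite well at 37°C. Students using the customary hot plate would count them as healthy.

Have the class carry out the shuffle at 26°C, replica plate at 26°C and 35°C, and score two days later. They should keep every colony that grows on the cool plate and fails on the warm one. Later growth at 37°C does not disqualify a candidate. The general rule for their notebooks is to call a temperature restrictive only after seeing the mutant fail there.

Students will ask why more heat should help. One possibility is that the membrane lipid PI(4,5)P2, which rises at 37°C, compensates for mutations in the lipid-binding PH domain of Boi1. A different heat response, such as chaperone induction, could be responsible instead. The exercise works the same way under either explanation, so print 35°C in the handout.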